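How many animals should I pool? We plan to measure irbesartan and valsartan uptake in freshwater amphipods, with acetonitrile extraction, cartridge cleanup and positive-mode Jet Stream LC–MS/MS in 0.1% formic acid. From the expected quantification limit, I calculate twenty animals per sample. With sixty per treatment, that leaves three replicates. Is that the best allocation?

Best answer: Your replication hangs on a sensitivity figure that assumes a stock mobile phase. Additives can affect one class of analyte far more than experience with others suggests, and any signal left unclaimed gets paid for in sample material. Here, formic acid may be forcing large pools, leaving too few replicates to resolve differences in uptake.

Most sartans give about tenfold higher [M+H]+ responses on Jet Stream with 1 mM ammonium fluoride. The effect has no established explanation and is selective: acidic herbicides and perfluorinated acids in negative mode change by 20–40%. The evidence is narrow, and the gain may not survive in amphipod extract.

Before allocating animals, spike spare extract at 5 ng/mL and inject replicates with both additives, flushing between them and widening the retention windows. Then use lower spikes to find where the weaker transition gives a signal-to-noise ratio of 10, and size your pools from the better limit.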